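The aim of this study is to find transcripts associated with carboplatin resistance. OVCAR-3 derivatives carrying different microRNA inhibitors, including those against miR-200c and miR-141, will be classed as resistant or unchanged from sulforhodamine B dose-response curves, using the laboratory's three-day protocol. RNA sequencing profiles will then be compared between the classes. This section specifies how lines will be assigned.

A line's apparent carboplatin resistance can depend on exposure time. OVCAR-3 cells with miR-200c or miR-141 inhibited resemble controls at 72 hours but are over ten times as resistant at 120. Three-day labels would put resistant lines in the unchanged class and distort the transcript comparison.

We will therefore assay every derivative at both times, calculating IC50(derivative)/IC50(empty vector) with confidence intervals from independent repeats. Only lines matching the control at both times will be classed as unchanged. Lines whose 120-hour resistance persists after growth correction will enter the expression analysis as resistant.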